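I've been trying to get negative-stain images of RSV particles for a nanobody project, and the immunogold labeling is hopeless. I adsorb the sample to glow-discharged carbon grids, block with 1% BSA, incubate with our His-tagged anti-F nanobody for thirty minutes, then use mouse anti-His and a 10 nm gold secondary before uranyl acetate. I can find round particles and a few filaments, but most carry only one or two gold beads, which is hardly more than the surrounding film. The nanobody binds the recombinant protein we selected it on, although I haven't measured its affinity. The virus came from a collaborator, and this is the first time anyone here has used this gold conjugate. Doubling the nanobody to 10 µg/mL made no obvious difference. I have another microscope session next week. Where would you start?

My best bet is that the particles have lost the conformation your nanobody recognizes. If you selected on stabilized prefusion F, it may not bind postfusion F, which accumulates irreversibly with sonication, freezing, warming and harsh purification. Mostly round particles fit that history. Even in the fridge, strain A2 can lose most of its prefusion F within days. Ask your collaborator how the virus was handled, whether it was inactivated, and whether the strain matches your antigen. Request a fresh harvest, gently clarified cold and never sonicated or hard pelleted, and label it that day. If it must wait, have it fixed at harvest in about 0.05% formaldehyde for 12 to 24 hours at room temperature. Too much destroys binding and the best dose may vary, so check a few concentrations by ELISA, and verify inactivation separately.

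Next I'd suspect the detection chain, since the gold is untested and the His tag may be poorly accessible. Before the session, spot recombinant F (without a His tag), nanobody and mouse anti-His separately on nitrocellulose, block, and run the remaining labeling steps on each. Working gold gives pink spots. A blank anti-His spot points to the conjugate, blank nanobody and F spots point to the anti-His, and a blank F spot alone points to nanobody binding. Replace whichever detection reagent fails.

The third possibility is that the monovalent nanobody washes off during the later incubations, which doubling its concentration wouldn't fix. Try a brief rinse and five minutes in 0.1% glutaraldehyde straight after the nanobody, then quench with 50 mM glycine. A bivalent or Fc-fused version is the better long-term solution.

For next week, prepare grids with your nanobody, no nanobody, a conformation-independent anti-F such as palivizumab, and a prefusion-specific antibody such as D25. Those last two need anti-human or protein A gold. If palivizumab labels and D25 doesn't, you need better virus. If both label, concentrate on the nanobody and its detection. If neither does despite working gold, consider overfixation and check that the particles have spikes, because cell vesicles can look very similar.

Start with gold at about 1:20, use nickel grids, never let them dry between steps, and rinse with water before uranyl acetate, which precipitates with phosphate. If time is short, 5 nm Ni-NTA gold bypasses both antibodies.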